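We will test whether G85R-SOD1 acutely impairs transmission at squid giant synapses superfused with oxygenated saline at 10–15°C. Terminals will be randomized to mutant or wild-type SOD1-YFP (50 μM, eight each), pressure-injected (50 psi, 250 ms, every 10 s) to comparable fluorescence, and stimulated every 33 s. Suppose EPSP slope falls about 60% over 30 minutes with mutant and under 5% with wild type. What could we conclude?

Pulsing every 10 seconds would deliver about 180 injections if continued for the full 30 minutes, and pressure or added volume can itself depress release from a terminal. For that to explain the result, mutant terminals would have to suffer substantially more injection damage than controls. Here, terminals are randomized and receive the same pulse settings and protein concentration, to comparable fluorescence. The wild-type group loses under 5%, which shows that the preparation tolerates the procedure. That group also accounts for the YFP tag and ordinary rundown. One stimulus every 33 seconds is too infrequent to deplete vesicles appreciably in a healthy terminal.

We will normalize EPSP slope to each synapse's preinjection baseline and compare the change at 30 minutes between groups, treating each terminal as one replicate and reporting the difference with its confidence interval. A consistent fall of about 60% across eight terminals, against nearly stable controls, would be a large effect.

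We would conclude that G85R-SOD1-YFP acutely impairs transmission at this synapse relative to the wild-type fusion at a comparable load. Because the protein is delivered into the terminal, the effect most likely arises presynaptically, and because endogenous SOD1 remains, it supports a toxic gain of function. EPSP slope alone will not identify the affected step, so follow-up recordings of presynaptic spikes, calcium current and recovery after stimulus trains would address excitability, calcium entry and vesicle supply.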